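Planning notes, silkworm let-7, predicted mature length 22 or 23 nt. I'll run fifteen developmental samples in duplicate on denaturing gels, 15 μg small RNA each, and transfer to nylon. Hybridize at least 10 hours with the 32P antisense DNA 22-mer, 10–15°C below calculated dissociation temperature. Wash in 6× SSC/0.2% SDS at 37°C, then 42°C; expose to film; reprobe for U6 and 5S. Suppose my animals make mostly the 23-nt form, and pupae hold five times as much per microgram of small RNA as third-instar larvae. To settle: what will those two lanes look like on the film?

Your probe is one nucleotide shorter than the main target, so it is worth asking whether that costs signal. The 23-nt RNA still pairs with all 22 probe bases, leaving a single overhanging nucleotide. That should shift duplex stability by roughly a degree or so, which is small against your 10–15°C hybridization margin and mild, high-salt washes. To distort the profile, the two forms would need both very different detection efficiencies and different proportions between stages. With mostly the same form in both lanes, any small effect cancels.

What might not cancel is the composition of the small RNA. Pupae and feeding larvae can differ in their proportions of tRNA, 5S and U6. However, your fivefold difference is already defined per microgram of small RNA, and you are loading equal masses, so this could alter a normalized value without altering the let-7 bands themselves. Film response also differs between faint and strong bands, but fivefold fits within its useful range at a suitable exposure.

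Expect a band at about 23 nt in the same position in both lanes, clearly darker in pupae, with roughly five times the bound radioactivity of the third-instar band. Any minor 22-nt form may appear just beneath it or merge with it, and you may see a precursor higher up whose intensity need not follow the same ratio. U6 and 5S should look broadly similar between lanes. Take a couple of exposures so that the larval band is visible without saturating the pupal one, and use preflashed film or a phosphor screen if you want to quote the ratio.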